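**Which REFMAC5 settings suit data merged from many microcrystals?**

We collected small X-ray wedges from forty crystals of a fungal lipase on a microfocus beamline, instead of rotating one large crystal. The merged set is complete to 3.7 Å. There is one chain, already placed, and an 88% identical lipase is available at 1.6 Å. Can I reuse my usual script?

**Best answer:** Edit it first, because merged wedges are still low-resolution X-ray data. Above all, put in MAKE HYDROGEN NO. Although riding hydrogens bring no extra parameters, REFMAC5 typically returns an R free about half a point higher with them beyond 3 Å. A paired run will check this for your version. Retain automatic weighting. Then do two consecutive jobs: 40 cycles with ProSMART restraints from the other lipase (scale 10, GMWT 0.02, DMAX 4.2), followed by 20 with jelly-body restraints instead (sigma 0.01). The second releases the pull towards the reference.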